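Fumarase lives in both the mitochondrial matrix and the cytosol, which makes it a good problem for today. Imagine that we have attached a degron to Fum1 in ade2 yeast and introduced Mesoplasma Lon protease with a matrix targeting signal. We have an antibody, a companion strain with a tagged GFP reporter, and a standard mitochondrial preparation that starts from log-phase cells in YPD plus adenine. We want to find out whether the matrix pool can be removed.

Move the cells into low-adenine medium before you prepare mitochondria. In an ade2 background, this protease produces measurable loss only after adenine becomes limiting and division slows. Our standard preparation would collect cells before that happens, and we would wrongly blame the degron.

Begin in synthetic medium with 2% glucose and 50 mg/L adenine. When OD600 reaches 1.2–1.5, set aside an uninduced sample. Wash the rest and bring it to roughly OD600 3 in medium containing 1% glucose and no more than 2 mg/L adenine. Keep one flask in high adenine for comparison, and shift your protease-free and degron-free controls too.

Loss should begin within two to three hours, with harvest at around four. Reddening tells you that adenine is depleted, but check that the reporter has faded before you commit to the preparation. Since our knowledge rests largely on reporters in W303, take hourly samples to establish the timing for fumarase.

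Then treat the isolated mitochondria with proteinase K and blot them. In a whole-cell extract, surviving cytosolic fumarase could conceal the loss.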